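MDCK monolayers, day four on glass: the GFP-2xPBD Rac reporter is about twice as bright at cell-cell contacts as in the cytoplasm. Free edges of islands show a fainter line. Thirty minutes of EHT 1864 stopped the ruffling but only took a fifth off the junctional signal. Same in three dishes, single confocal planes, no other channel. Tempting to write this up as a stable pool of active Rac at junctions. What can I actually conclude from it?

You can conclude that the reporter is enriched at contacts and that most of that signal survives a treatment that stops ruffling. That doesn't yet establish active Rac or a stable pool. Contacts have two tall, apposed membranes, whereas free edges have one thin one, so uniform membrane binding could give your picture.

I'd do these in order:

1. Add a red membrane marker, take z-stacks and compare reporter-to-marker ratios at contacts and other membranes. Equal ratios suggest geometry. A soluble far-red protein helps correct for cytoplasmic signal.
2. Image a binding-dead reporter at matched expression (H83D/H86D in both copies, if it's PAK1). Persistent enrichment suggests GTPase-independent binding, possibly through the adjacent basic region.
3. Deplete Rac1 and Cdc42 separately. PAK's PBD binds both, so junctional Cdc42 could explain the resistant signal.
4. Check EHT 1864 by Rac-GTP pull-down in matched monolayers, since ruffling may stop before inhibition is complete.

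If these point to Rac, confirm with a Rac FRET sensor, because a tandem PBD can shield Rac from GAPs and create the persistence itself.

For now, you could write: "GFP-2xPBD was enriched approximately twofold at cell-cell contacts relative to cytoplasm, and junctional intensity fell by about 20% after 30 minutes of EHT 1864." Check that fall against vehicle before attributing it to the drug.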